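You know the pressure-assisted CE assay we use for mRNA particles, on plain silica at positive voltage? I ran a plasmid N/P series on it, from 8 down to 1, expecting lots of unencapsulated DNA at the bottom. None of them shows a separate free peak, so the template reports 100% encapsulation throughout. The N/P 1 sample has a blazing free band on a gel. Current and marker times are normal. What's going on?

My best bet is that the free plasmid is hidden under the particle peak. On plain silica at positive voltage with pressure, free mRNA resolves, but plasmid can travel with the DNA particles, which also take up dye and have a similar mobility. Current and marker still look normal. Treat the 100% figures as invalid, since the template is reading a missing peak as zero.

For plasmid, suppress electroosmotic flow with a dynamic neutral coating or a neutral-coated capillary, and reverse the polarity. Start near −10 kV with 0.6 psi forward pressure for a 40 cm, 50 µm capillary. Free DNA should then arrive well ahead of the particles. This may vary with formulation, so check that a plasmid spike enlarges the early peak. Quantify against matrix-matched plasmid standards, since encapsulated DNA stains weakly and area percentages overstate the free fraction.

The next possibility is that the plasmid isn't reaching the detector within your run, since at positive voltage it swims against the flow. Less likely, the dye or detector settings suit only the mRNA assay.

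To tell these apart on your current method, inject naked plasmid in your sample buffer at the total DNA concentration of the N/P 1 sample, and run three times longer than usual. Then run N/P 1 with and without a plasmid spike. If the spike just enlarges the particle peak, that confirms the overlap. A late peak means you need a longer run or more pressure. If nothing appears, push the plasmid through with pressure alone. A signal then confirms a migration problem, while no signal points to detection or loss on the wall, so check the dye and settings first.

Meanwhile, PicoGreen with and without about 0.5% Triton X-100 will give you numbers for this series, with plasmid standards in each matrix. It also counts accessible surface-bound DNA, so it may read higher than the gel.

Keep that N/P 1 sample as a positive control, and have the template flag a missing free peak unless a plasmid spike has resolved from the particles in the same sequence.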